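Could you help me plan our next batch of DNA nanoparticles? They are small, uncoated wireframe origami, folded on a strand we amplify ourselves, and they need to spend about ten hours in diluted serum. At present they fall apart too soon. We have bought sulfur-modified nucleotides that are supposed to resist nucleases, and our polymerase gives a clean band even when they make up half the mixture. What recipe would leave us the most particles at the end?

Cut the α-thio share to 20%, using 160 µM normal and 40 µM modified nucleotide for each base. Survival peaks around 15–20%, where about half the particles should last ten hours, compared with a quarter unprotected. Your clean band shows only that synthesis works. Folding gives way much earlier, deteriorating by 35%, and half-substituted mixtures yield misfolded, easily digested particles. Adding staples is no dependable remedy. Since this range rests on limited evidence, compare 0, 10, 15, 20 and 35% in one serum lot, and choose by microscopy and survival.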